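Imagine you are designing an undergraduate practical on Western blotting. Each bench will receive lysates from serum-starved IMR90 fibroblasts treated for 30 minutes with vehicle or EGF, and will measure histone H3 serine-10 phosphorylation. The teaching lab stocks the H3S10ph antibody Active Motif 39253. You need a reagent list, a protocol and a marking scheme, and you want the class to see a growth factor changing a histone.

**1. The usual choice is to hand out the H3S10ph antibody alone. What is wrong with that?**

The class could blot flawlessly and see no induction. With this treatment, the detectable extra phosphorylation in IMR90 cells lies on tails that also carry dimethylated lysine 9, and this neighbour stops 39253 from binding. Add an antibody to the combined mark, H3K9me2S10ph, such as Millipore 05-1354. Every bench needs both, because the added antibody does not detect S10ph by itself.

**2. How should the practical be prepared and run?**

First confirm each antibody's specificity against four H3 tail peptides: unmodified, K9me2, S10ph and K9me2S10ph. Dots of 0.5 and 1 µg on nitrocellulose are suitable.

Deprive replicate cultures of serum for about 24 hours, and harvest after 30 minutes with 750 pM EGF or vehicle. Make sure the cell cycle profiles agree, as mitotic cells can supply most of a band.

Have students probe the same samples with each antibody. They should divide every band by its loading control, then divide by the average of that ratio in the vehicle lanes for the same mark. Raw brightness cannot be compared across antibodies.

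Outcomes are not uniform across labs, some of which do see H3S10ph induced in fibroblasts. Rehearse the paired blots with your own cells before writing the model answer.

**3. Why does the response appear on methylated tails here, when some labs see it as ordinary H3S10ph, and does the plan depend on knowing?**

The reason for that difference is not established, and students should not dismiss those labs' findings as artefacts. Blocked binding firmly explains why 39253 misses the dual mark, which is enough to justify the design. Supply both antibodies, and award credit for explaining that a rise in the dual mark alone is a response the conventional probe has missed.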